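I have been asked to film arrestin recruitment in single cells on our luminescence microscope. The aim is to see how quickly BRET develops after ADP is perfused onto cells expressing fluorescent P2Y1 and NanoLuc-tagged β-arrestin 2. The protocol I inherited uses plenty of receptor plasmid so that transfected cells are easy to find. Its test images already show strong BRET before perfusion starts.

My brightest cells may be my worst responders. P2Y1 signals spontaneously, and enough of it can capture arrestin before filming begins. I will hold arrestin DNA low and constant, then step receptor DNA down three orders of magnitude, replacing it with empty vector. At every step I will compare acceptor-to-donor images after vehicle, saturating ADP and the inverse agonist MRS2500. High resting BRET that drops with MRS2500 and hardly moves with ADP tells me to go lower. I will record kinetics wherever ADP reproducibly adds the most over vehicle.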